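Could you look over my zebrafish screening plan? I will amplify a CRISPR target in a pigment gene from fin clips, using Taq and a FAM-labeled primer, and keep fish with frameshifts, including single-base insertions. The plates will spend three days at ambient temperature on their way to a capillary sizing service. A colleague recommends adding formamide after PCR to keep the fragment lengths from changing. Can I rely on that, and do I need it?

Taq keeps working once cycling ends. In untreated products of the Y43CS Y-STR kit, a peak about one base too long replaces susceptible alleles within one to four days at room temperature. Your amplicon may or may not behave that way, but if it does, a wild-type fish could pass for an insertion carrier, with no split peak to alert you.

Formamide prevents that shift and holds for at least ten days at room temperature, well beyond your transit time. Add 30 µL per 10 µL of product straight after cycling. Adding it on arrival, or denaturing again, will not shorten fragments that have already grown.

To check your own assay, arrange one wild-type PCR at the sizing facility and have part run immediately. Have the rest split into untreated and formamide-treated aliquots, held under your longest, warmest shipping conditions, and run together. A longer peak in only the untreated aliquot means protection is necessary. If neither changes, untreated shipping is adequate for this artifact.

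For this screen, put formamide in every well before the plates leave your bench.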